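An immunologist would naturally assume that macaques will reject a part-mouse antibody delivered by gene therapy, since they often reject HIV antibodies delivered that way. Yet such a hybrid can keep working for months. The HIV antibodies are probably a poor guide because they are unusually heavily mutated.

A microscopist might likewise expect the DNA stain DAPI to fade with the cube of laser power, as many dyes do in two-photon imaging. In fixed specimens excited near 590 nm, it fades no more steeply than the square, for unknown reasons. Both forecasts make a new case resemble the familiar ones too closely.

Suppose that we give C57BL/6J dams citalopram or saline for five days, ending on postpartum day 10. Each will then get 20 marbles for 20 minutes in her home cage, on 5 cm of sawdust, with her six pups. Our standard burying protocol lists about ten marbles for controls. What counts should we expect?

That figure also describes a different population, and will pull our forecast toward its own level. Nonlactating mice tested alone stand where the HIV antibodies and other dyes stood, and the nursing dam is the newcomer.

Analogy cannot supply her baseline, but limited evidence in this strain does. With pups present she buries about one marble, in a familiar or unfamiliar cage. Expect both groups near zero to two, even if the drug works. Here, correcting the forecast is not enough, because the test needs room for a decrease.

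1. Move each dam alone to the test cage, keeping her pups warm in another room.
2. Wait 30 minutes, add the marbles, and count those at least two-thirds covered after 20 minutes.
3. Confirm that saline dams score well above the floor.
4. Choose doses from lactating animals. Five daily intraperitoneal doses of 5 mg/kg can nearly abolish burying in separated dams while leaving females that have never given birth unaffected.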